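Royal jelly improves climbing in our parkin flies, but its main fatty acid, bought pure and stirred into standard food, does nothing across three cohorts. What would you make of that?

My best bet is that the fatty acid, presumably 10-HDA, isn't sufficient by itself. Royal jelly also supplies protein, sugars, B vitamins and sterols. Three cohorts make chance an unlikely explanation, provided royal jelly worked alongside them, but they could all share a dosing or food problem.

I'd consider these explanations, in order:

1. Something else is responsible, possibly just extra nutrition. Test a control matched for sugar and protein, using about 0.13 g each of sugar and casein per gram of fresh jelly.
2. The flies aren't getting an equivalent dose. Fresh jelly is roughly 2% 10-HDA, so food with 5% jelly contains about 1 mg/ml, and freeze-dried jelly is about three times as concentrated. The pure acid disperses poorly, so dissolve it in ethanol and mix it into food at 50 to 55°C, keeping ethanol at or below 1% and equal in every group. A blue dye feeding assay will show whether they eat less of it.
3. The preservative is hiding a benefit. Standard food usually contains nipagin (Tegosept), which can stress mitochondria and may cancel a pure compound's benefit even when the natural mixture works. This is uncertain for parkin flies, but cheap to check.
4. The acid needs a partner in the jelly. In that case, it should improve climbing when added to a dose of jelly too low to work well alone.

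The quickest way to separate these is one experiment with vehicle, royal jelly, the nutrient control, dissolved acid at one and three times the matched dose, and low-dose jelly with and without acid. If you use nipagin, run vehicle, jelly and acid with and without it, including healthy flies to spot toxicity, and change vials often to limit mould. Score blind at the age when your effect is clearest, using one sex and around eight vials per group, with the vial as the replicate.

Rescue by the nutrient control points to diet, rescue by dissolved acid points to delivery or dose, and a benefit from the acid only in combination suggests a partner. Acid beating vehicle only on nipagin-free food suggests masking. If only jelly works on either food, test its lipid extract, the remaining material and the two recombined before buying more pure compounds.

Keep one lot of jelly frozen in aliquots for the whole series, because its composition varies between batches.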